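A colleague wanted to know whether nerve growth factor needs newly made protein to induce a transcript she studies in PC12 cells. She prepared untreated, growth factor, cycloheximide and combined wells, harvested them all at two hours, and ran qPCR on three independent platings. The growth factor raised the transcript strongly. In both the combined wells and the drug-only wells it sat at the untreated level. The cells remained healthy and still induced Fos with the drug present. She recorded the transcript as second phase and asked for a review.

Her conclusion is sound. A lone two-hour harvest causes trouble when a transcript appears to escape cycloheximide. RNA that was held back during the first hour may have built up by the second, and a protein-dependent response then gets mistaken for an immediate early one. Such a result would need sampling nearer the start of induction.

Her transcript, however, was still at baseline in the combined wells. Nothing has caught up, so there is no concealed inhibition for an earlier harvest to uncover.

She should finish in the ordinary way. With expression on a linear scale, she should divide the combined-minus-untreated difference by the growth-factor-minus-untreated difference and subtract that ratio from one. She should then redo it with combined minus drug-only as the numerator. Because her two controls match, both versions will indicate essentially complete inhibition. That meets the customary definition of clear second phase, which is more than 80% inhibition with no effect of the drug alone. The preserved Fos response also argues against a general failure of signaling. Her entry can stand.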